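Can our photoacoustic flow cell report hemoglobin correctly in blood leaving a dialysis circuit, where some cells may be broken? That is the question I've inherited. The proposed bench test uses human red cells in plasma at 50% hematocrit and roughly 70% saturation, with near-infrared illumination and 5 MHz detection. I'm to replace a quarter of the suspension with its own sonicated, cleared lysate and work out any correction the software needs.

I'd naturally expect no change, since breaking cells destroys no hemoglobin. Yet cleared lysate pulls the estimate down with the intact fraction, so I should lose about a quarter. Building that into the software would be premature. Some hemoglobin might leave with the pellet, and I'd be correcting for my own preparation.

What I need is lysis with the hemoglobin demonstrably still there. I'll freeze and thaw an aliquot, check microscopically that it has lysed, and add all of it to intact suspension at 30:70. An assay that ruptures every cell must give the same hemoglobin for this blend and the untouched suspension. Then I'll compare their amplitudes across three preparations, holding oxygenation, temperature, stirring and geometry constant. Saline at 30:70 must give a clear drop, showing that I could detect one.

Should the blend drop too, I'll stop calling the output total hemoglobin in damaged blood and use the lysing assay while I try recalibrating with unspun standards. Should saline alone drop, I'll leave the software's calibration unchanged for up to 30% lysis.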